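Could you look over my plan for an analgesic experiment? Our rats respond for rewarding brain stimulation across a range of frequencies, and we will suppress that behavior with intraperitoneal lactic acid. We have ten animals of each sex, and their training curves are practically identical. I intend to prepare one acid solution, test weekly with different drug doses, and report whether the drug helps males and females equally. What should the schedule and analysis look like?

A quick result could label your drug male-specific simply because the acid challenged the males less. Training curves cannot reveal that problem. In the Fischer 344 strain, comparable suppression takes around 1.8% in females and three times that, 5.4%, in males, at 1 ml/kg. Making everyone's solution stronger is unsafe, because a single 5.4% injection can leave females barely responding and still below baseline two weeks on. That would also spoil your weekly tests.

Other laboratories have not consistently found this difference, and the prolonged effect is poorly documented, so build a check of your own rats into the schedule.

1. Estimate each rat's maximal rate (Rmax) and the frequency supporting half of it (EF50) from sigmoid fits. Wait for five sessions in which both lie within 15% of their means.
2. Try increasing acid concentrations in a few rats of each sex, keeping females away from 5.4%. If yours are not young Fischer 344s, do not presume a threefold ratio.
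3. For every session, compute Rmax(before) − Rmax(after) and log EF50(after) − log EF50(before). Either indicates depression when positive, and females may show only the first.
4. Settle on the two concentrations that give similar, incomplete losses of Rmax. Spend your effort here, because every drug result depends on it.
5. Let recovery set the calendar. Compare each rat with its baseline from before any acid, and postpone testing until it returns there. Same-day subtraction conceals a lingering deficit.
6. Balance the order of vehicle, drug doses and a reference analgesic. Subcutaneous ketoprofen at 3 mg/kg, given 30 minutes ahead of acid, should chiefly rescue Rmax.
7. Run separate male and female analyses, quoting acid strength with each efficacy estimate.

You can then say whether the drug relieves a similar behavioral deficit in each sex. You cannot claim that their pain was equal, or attribute a difference to sex alone when concentration also differs.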